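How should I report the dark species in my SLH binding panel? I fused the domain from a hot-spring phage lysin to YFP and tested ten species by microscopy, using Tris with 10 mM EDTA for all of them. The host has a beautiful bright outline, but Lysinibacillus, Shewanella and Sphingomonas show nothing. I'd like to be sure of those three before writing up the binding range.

Most people would first add more probe or more EDTA to improve access. Neither helps if the ligand has been stripped away, and EDTA can disrupt both S-layers and outer membranes.

Instead, repeat all ten species in parallel tubes, omitting EDTA from one. Don't skip the Gram-negatives, since SLH binding can occur without the familiar wall polysaccharide. If intact cells fluoresce only in the EDTA-free tube, include that species and call its binding EDTA-sensitive. If neither tube shows labeling, report none detected for that strain. For now, your three are unresolved.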